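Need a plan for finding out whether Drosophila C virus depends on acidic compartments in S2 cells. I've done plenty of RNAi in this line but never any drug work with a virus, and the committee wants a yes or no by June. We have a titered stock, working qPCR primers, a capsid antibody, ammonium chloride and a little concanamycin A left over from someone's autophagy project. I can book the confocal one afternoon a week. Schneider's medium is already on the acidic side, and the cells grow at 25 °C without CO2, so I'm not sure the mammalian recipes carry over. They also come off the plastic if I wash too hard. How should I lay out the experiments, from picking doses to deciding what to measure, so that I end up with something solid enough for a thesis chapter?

I'd lead with concanamycin A and confirm with V-ATPase RNAi. You're right about the medium: ammonium chloride works poorly at acidic pH, so a negative result would mean little.

- Choose doses first. Try 1 to 100 nM concanamycin, with DMSO matched at 0.1%, and take the lowest dose that abolishes LysoTracker staining while sparing viability over the full assay. Replace the old stock if it fails. Test 10 to 30 mM ammonium chloride in medium adjusted to pH 7.2 with HEPES, alongside pH-matched controls.
- Run a growth curve over 24 hours. Pick the earliest clear signal and an inoculum giving 20 to 30% capsid-positive cells.
- Pretreat for an hour and keep drug present throughout. Measure capsid-positive cells and viral RNA relative to Rp49, in three independent experiments.
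- Bind virus in the cold, warm up, and add drug at 0, 1, 2, 4 and 6 hours. Early sensitivity alone points to entry. Include closely spaced additions across your curve's exponential rise, harvest together, and measure titer too. Drug present from the start can miss a step that sudden addition disrupts, though that may not hold for your virus.
- Knock down two subunits, such as Vha55 and Vha26, for three to four days, with control dsRNA, and verify loss of acidification.

Wash by gentle pelleting, image on concanavalin A-coated glass, and save fixed samples for your confocal afternoon, doing live LysoTracker first.

Inhibition by both drug and RNAi in healthy cells is a yes. Normal infection is a defensible no only if the timed additions also do nothing, with neutralization verified at those times. If drug and RNAi disagree, transfect viral RNA to bypass entry and test for replication effects.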